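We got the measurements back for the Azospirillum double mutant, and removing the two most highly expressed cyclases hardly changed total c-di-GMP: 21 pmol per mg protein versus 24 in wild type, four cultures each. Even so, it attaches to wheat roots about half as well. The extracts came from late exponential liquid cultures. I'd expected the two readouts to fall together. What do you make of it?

My best guess is that one or both cyclases supply a local signal for attachment while contributing little to the total pool. Expression is a poor guide to activity, and 21 versus 24 may just be noise. Alternatively, they may matter mainly on roots, which liquid cultures would miss.

- Complement with each cyclase and its catalytically dead version at near-native levels. Check both against the double mutant carrying empty vector, since a dead cyclase can itself lower c-di-GMP, though not in every strain. Rescue by only the active enzyme implicates c-di-GMP synthesis, while rescue by both suggests a protein interaction. If neither gene rescues, try them together, then check for polarity or a secondary mutation.
- Measure c-di-GMP in your attachment medium with root exudate, or use a reporter on roots. A drop there would favor the condition-specific explanation.
- Check swimming and growth, since either could reduce root counts.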